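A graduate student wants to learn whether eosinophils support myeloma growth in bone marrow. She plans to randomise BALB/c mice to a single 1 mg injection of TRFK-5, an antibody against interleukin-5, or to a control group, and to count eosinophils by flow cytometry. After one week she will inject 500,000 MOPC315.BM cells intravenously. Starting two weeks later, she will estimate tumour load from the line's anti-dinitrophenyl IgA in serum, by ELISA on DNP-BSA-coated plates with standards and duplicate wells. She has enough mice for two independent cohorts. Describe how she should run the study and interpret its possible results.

I picture a myeloma cell waiting in the syringe, where it needs only to stay viable and evenly suspended, then passing through the lungs and lodging in marrow. The antibody arrived a week earlier, so the cell meets a niche with little free IL-5 and fewer eosinophils. Over the following weeks it divides and continuously releases IgA.

Would it secrete less without IL-5? That cytokine promotes antibody secretion in activated mouse B cells, but this cell is already a transformed plasma cell that secretes in culture without added IL-5. Control mice also have little IL-5 to lose. To mimic a substantial growth delay, output per cell would have to fall by something like half, which seems unlikely. The marker should still track cell number.

Is the niche still depleted when the cell is measured? A milligram is a large excess over endogenous IL-5 and should act for weeks, covering engraftment and early growth. However, some marrow eosinophils survive without IL-5, and numbers may recover later. That would weaken a negative result without creating a false positive.

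I would have her proceed, giving controls 1 mg of matched rat IgG1 and alternating groups during tumour injection. She should count marrow eosinophils (Siglec-F-positive, high side scatter) in satellite mice on the injection day and in study mice at the end. She should collect baseline serum, bleed weekly from day 14, read dilutions within the standard curve, and count marrow tumour cells at a common endpoint before paralysis. Lower or delayed IgA with confirmed depletion in both cohorts indicates reduced tumour load and supports a role for eosinophils, although strictly it shows IL-5 dependence. Later convergence suggests early support or eosinophil recovery. Equal curves with strong depletion argue against a major requirement, while equal curves with poor depletion are inconclusive. Higher IgA would suggest that eosinophils restrain growth.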